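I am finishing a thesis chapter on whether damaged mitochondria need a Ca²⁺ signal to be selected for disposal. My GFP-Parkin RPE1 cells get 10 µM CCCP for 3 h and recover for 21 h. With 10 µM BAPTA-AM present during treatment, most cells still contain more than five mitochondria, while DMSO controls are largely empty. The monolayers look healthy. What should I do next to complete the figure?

Clearance counts reflect both mitochondrial selection and general autophagy, and 10 µM BAPTA-AM can inhibit the latter. Your result therefore leaves specificity open.

Repeat the loading at 0, 2.5, 5 and 10 µM, with and without CCCP. For each, measure normalized LC3-II after about 2 h with or without 200 nM bafilomycin A1, and take the difference as flux. Build the figure around a dose whose flux matches DMSO. Expect 5 µM to give a weaker but interpretable block, though support is limited and your own blots must decide.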